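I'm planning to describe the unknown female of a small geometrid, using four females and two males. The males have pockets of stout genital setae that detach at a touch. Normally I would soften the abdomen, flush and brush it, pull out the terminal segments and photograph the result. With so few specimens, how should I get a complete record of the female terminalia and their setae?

Take your first photographs with the terminalia retracted. In the mimallonid Micrallo minutus, whose males also have easily shed setae, a female pouch stuffed with loose setae loses most of them on extension. The finished preparation then understates what she carried. In a geometrid, that is a possibility to check as follows.

1. Set out separate dishes and tools for each sex, so that stray male setae cannot contaminate a female.

2. Inspect and photograph both sides before flushing, brushing or squeezing. One option is to hold the preparation in ethanol under glass and focus-stack 30 frames at 3×.

3. If you see lodged setae, handle the specimen in fluid without extending it, repeat the views and count any that fall.

4. Extend slowly under the microscope, take the same views and count again. I expect any loss to come from extension itself, but heavy shedding in step 3 would persuade me to blame handling or fluid movement.

5. If setae escape, begin by trying to photograph the contents just ahead of the responsible step and collecting what emerges. Give each side its own labeled vial, then photograph the extended anatomy.

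6. Compare the recovered setae with those of both sexes for length, thickness and shape, and search any pouch for sockets. In M. minutus I favor transfer during mating, and I would lean that way for setae matching your males. Sockets in the lining and a better match to the female would turn me toward her having grown them.

7. Describe any pouches separately from their contents, and examine both before calling them asymmetrical. Those of M. minutus mirror each other even when one is full and the other empty.

If you find pouches or lodged material, illustrate both the retracted and extended states. If you find neither, carry on with your usual cleaning and mounting.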